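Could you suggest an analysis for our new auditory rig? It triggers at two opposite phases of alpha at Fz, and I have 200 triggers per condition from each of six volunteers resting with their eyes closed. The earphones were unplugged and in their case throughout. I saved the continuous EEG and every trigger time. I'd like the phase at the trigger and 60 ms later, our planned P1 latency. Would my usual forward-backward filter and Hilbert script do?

That script becomes misleading when a sound evokes a response that is large relative to alpha. The filter can spread that response backward, making opposite conditions look nearly aligned at P1 despite correct onset phases. Your earphones were unplugged, so there is no auditory response to spread. Use your usual script.

Find each volunteer's alpha frequency f from the spectrum with its 1/f trend removed. Filter the continuous EEG forward and backward from 0.75f to 1.25f, apply the Hilbert transform, and read the angle at each trigger and 60 ms afterward. Drop triggers near artifacts or the ends of the recording.

For each condition, average exp(i × (measured − target)) at the trigger, using radians. The angle of that average is your bias, and its length is your consistency.

Then take circular means at 60 ms. Each should have advanced by about 360° × f × 0.06, or 216° for a 10 Hz rhythm. Expect the conditions to remain roughly opposite, with a little more scatter because alpha frequency wanders.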